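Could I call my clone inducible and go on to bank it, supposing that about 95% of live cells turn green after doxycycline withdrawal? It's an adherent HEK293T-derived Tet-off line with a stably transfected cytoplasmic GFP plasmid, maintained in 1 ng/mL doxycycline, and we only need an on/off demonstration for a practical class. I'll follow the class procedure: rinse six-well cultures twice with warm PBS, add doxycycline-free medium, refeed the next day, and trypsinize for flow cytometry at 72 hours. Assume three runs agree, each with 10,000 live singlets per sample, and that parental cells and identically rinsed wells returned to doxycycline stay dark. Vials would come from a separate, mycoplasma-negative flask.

Doxycycline-free medium does not always mean doxycycline-free cells, since the drug can linger in cells and on the culture surface and keep a Tet-off promoter quiet. But you start at only 1 ng/mL, rinse twice and refeed the next day. More decisively, carryover would make the clone look less inducible. If 95% of live cells are green at 72 hours, the washout worked well enough, and replating or extra rinses would add nothing to your conclusion.

Could something other than withdrawal produce the green signal? Dark parental cells establish the autofluorescence background, while identically rinsed wells returned to doxycycline show that handling does not switch GFP on and that the clone is not constitutively bright. Trypsin will not strip a cytoplasmic reporter, and gating on live singlets keeps dead cells and clumps from inflating the count.

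The cells need not all behave alike, of course, as even a stable clone can contain some that have silenced the transgene. Flow cytometry already measures them individually, though, so a bright minority cannot masquerade as a general response. With 10,000 cells per sample and three agreeing runs, sampling error is small. The remaining 5%, or a spread in brightness among the positives, might matter for quantitative expression work, but would not obscure an on/off demonstration.

Then there is the fact that you would freeze a different flask from the wells you tested. It holds the same clone, and nothing you describe suggests a different selection history or a long period of separate culture. Testing one portion and banking another is normal practice, and the flask supplying the vials is the one known to be mycoplasma-negative. You also have no need to show that green cells go dark again, because the class compares cultures with and without doxycycline using the very procedure you will have tested.

Given those results, yes, you can call the clone inducible on doxycycline withdrawal. Go ahead and bank it as planned.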